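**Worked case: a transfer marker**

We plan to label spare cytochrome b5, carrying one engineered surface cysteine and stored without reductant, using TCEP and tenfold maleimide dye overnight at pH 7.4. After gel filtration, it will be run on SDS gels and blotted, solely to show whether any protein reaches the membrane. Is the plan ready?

Free dye might seem a concern, but gel filtration removes it. More interesting is the forcing treatment, since such steps can create unintended molecular forms, as when a gentle ion source fragments ketones in very dry gas. Here the cysteine may remain in a TCEP-resistant dimer, needing about 10 mM DTT, while lysines take up dye. A site-specific binding probe would require a nonreducing gel and peptide mapping, because it could respond despite being mislabeled.

Those errors matter only when the answer depends on the dye's position or the protein's state. Any covalently labeled form on the membrane proves that protein arrived.

The plan is ready. Label overnight, remove free dye, load a spare lane, and image the membrane after transfer. A fluorescent band answers the question.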